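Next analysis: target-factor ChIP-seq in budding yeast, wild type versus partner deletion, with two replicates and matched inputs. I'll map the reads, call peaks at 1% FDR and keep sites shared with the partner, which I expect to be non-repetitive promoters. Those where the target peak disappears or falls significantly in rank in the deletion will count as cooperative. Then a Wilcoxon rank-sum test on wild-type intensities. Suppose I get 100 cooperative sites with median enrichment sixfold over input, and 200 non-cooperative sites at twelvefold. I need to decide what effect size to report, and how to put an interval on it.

Let's put rough numbers on the measurement. With, say, five million reads over a 12 Mb genome, a 300 bp window gets about 125 background reads. Sixfold and twelvefold enrichment then mean roughly 750 and 1,500 reads. Counting noise is around 3–4% in the ChIP and 9% in the input, small beside a twofold gap.

Could mappability or local read distribution create that gap? We would need a systematic twofold distortion between classes that survives division by matched input. At non-repetitive yeast promoters, nearly all reads should map uniquely, and mapping losses affect ChIP and input alike. That is not a credible explanation here.

We should also ask whether our definition selects weak peaks, since those disappear most easily. This would matter if many sat near the calling threshold or the deletion libraries were much poorer. At these counts, a typical sixfold peak must lose most of its enrichment to vanish, so with comparable libraries chance dropout should affect mainly the weakest tail. Repeating the estimate with a minimum wild-type enrichment applied to both classes will show how much that tail contributes.

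We can therefore report the ratio of medians: cooperative sites have 0.5 times the enrichment of non-cooperative sites, a log2 difference of −1. For the interval, we average replicate log2 enrichments to get one value per site, resample the 100 and 200 sites separately about 10,000 times, and back-transform the 2.5th and 97.5th percentiles of the median difference. Peaks sharing a promoter should be resampled together. If the within-class standard deviation were one log2 unit, the 95% interval would be roughly 0.4–0.6. The Hodges–Lehmann shift on log2 values is an alternative that pairs directly with the Wilcoxon test. Either interval describes variation across sites in these experiments, so we should also show the ratio from each replicate.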